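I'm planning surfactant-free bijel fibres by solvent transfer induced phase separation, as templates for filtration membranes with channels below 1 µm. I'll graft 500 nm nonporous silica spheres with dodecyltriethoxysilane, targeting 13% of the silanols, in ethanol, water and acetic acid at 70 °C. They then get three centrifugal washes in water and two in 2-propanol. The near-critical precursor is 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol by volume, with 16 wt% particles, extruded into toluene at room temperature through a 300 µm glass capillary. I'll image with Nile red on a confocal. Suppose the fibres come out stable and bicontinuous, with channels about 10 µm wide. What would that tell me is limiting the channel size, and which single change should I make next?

A bijel stops coarsening when its interface becomes crowded with particles, so let's see how much interface we can cover. Assuming densities of 2 g/mL for silica and 1 g/mL for the liquid, 16 wt% is about 9% by volume. Spheres of 500 nm, packed to 90% coverage at the interface, then supply about 0.3 square microns per cubic micron. For similar phase volumes, channel width is roughly two divided by that figure, or 7 µm.

That leaves out shrinkage. If all the propanol left and no toluene entered, we would concentrate the particles enough to reach about 4 µm. Given the crude geometry, 10 µm is close to what these particles can deliver.

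We might blame the grafting, since 13% is only a target and poor wetting would leave particles unused. But stable bicontinuous fibres suggest workable wetting, and perfect attachment would gain us only about twofold when we need more than tenfold. Faster solvent removal through a narrower capillary meets the same limit, because an interface we cannot cover keeps coarsening. Nor is the confocal misleading us, as it resolves 10 µm easily.

Could we add more silica? Ten times the volume fraction would exceed sphere packing, and a submicron channel would still be under two particles wide. Smaller particles escape both problems. Proportional scaling gives 1 µm channels from 50 nm spheres and 0.4 µm from 20 nm spheres. Even at an assumed tension of just 1 mN/m, the latter bind with about 75 kT near neutral wetting.

So we can be fairly confident that particle size limits us through the interface it can cover, and our change is to use roughly 20 nm silica at the same loading, though 0.4 µm remains an extrapolation. We should scale the silane to the 25-fold larger surface, and wash by dialysis, since hard pelleting risks aggregates that behave like large particles.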